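How much can an inhibitor's label tell you? In sea urchin embryos, Smad6 is used to block a patterning signal called BMP. Slightly too much also suppresses another signal, Nodal, probably because their machinery is related. A tissue that both signals restrain then spreads further than BMP loss would allow. Whenever a blocker reaches two controls of one outcome, its named target can collect the credit for both.

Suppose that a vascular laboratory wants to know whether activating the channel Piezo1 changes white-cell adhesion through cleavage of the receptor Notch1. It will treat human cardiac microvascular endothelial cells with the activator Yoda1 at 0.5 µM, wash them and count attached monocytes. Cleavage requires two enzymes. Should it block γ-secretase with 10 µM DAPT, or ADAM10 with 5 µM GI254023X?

Either choice equates a drug's effect with a pathway's role, so any second action would be miscounted. Notch corresponds to BMP here, and calcium entering through Piezo1 to Nodal. Limited evidence shows that DAPT reduces that entry by about 30%, for unknown reasons. A modestly weakened adhesion response could thus look Notch-dependent when it merely needs calcium.

The embryologist can lower the dose, but no calcium-sparing dose of DAPT is established here. Choose GI254023X, which suppresses Notch1 cleavage without detectably changing calcium entry. Confirm the block at 30 minutes, and measure calcium in parallel wells with the inhibitor present. Because ADAM10 cuts other proteins too, follow a positive result with NOTCH1 knockdown, checking calcium again.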